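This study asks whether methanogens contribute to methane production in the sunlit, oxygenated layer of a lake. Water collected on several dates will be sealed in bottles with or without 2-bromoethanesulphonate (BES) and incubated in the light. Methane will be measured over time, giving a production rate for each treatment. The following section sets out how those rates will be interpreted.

Base any claim about methanogens on independent measurements of mcrA and methanogen 16S rRNA genes and transcripts, taken at the beginning and end, above all in untreated bottles.

The reason is that BES can raise methane output from other processes, sometimes far above the entire control rate. The control-minus-BES difference is eM − S, where M is methanogenesis, e is the fraction blocked and S is the added net production. An unchanged rate therefore places no ceiling on M, however tight the replicates or effective the inhibitor.

We will harvest triplicates repeatedly during the first day, track oxygen and test slope differences in both directions. Dark and sterile-filtered bottles, each with and without BES, will check for light dependence and abiotic production.

If sensitive assays detect no methanogens, we will call their role minor. If they are transcriptionally active and BES lowers the rate, we will infer some contribution without quantifying it. Lacking such evidence, we will state only the net BES effect. Because stimulation varies, each date will be analysed separately.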